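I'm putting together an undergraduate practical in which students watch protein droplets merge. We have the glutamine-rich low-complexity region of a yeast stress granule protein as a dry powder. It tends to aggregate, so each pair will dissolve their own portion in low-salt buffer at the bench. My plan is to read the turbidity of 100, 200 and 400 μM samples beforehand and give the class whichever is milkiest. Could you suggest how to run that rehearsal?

Rehearse at lower concentrations. Sticky domains can stall as minute, nonmerging droplets when concentrated, so the milkiest tube may disappoint, and a clear one may lie far above saturation.

Find the least protein that gives droplets, then keep doubling it, holding final pH and time before viewing constant. Give students the concentration where large droplets merge most reliably, expecting a narrow range. If a strong sample looks clear, halve it with the same buffer and watch for several minutes, as it may cloud over. Evidence comes from just one other protein, so confirm this with the class's batch.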